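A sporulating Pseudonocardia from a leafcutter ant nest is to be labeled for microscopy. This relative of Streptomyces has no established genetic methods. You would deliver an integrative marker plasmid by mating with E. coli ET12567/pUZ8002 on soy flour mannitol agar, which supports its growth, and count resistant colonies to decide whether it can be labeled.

1. What would be wrong with reading zero as "cannot mate"?

It could reflect the conditions. Streptomyces sp. MC1 grows on that agar but yields no clones there with plasmid pSC001, whereas casein starch agar works.

2. Does the donor matter?

For MC1 on casein starch agar, E. coli S17-1 typically outperforms ET12567/pUZ8002 10- to 30-fold. Pseudonocardia need not share either preference.

3. What should you do?

Test both donors on both agars, confirming colonies by PCR across both integration junctions. Keep your planned pairing if it supplies enough, and otherwise take the best.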